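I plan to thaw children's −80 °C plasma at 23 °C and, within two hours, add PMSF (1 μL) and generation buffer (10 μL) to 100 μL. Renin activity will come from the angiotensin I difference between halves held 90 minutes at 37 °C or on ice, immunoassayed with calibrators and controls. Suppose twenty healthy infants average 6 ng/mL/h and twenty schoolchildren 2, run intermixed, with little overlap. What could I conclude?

Your assay responds to immunoreactive angiotensin I, including pre-existing peptide and anything that cross-reacts. Those contributions appear in both halves, so without renin activity the difference would be near zero.

Could the bench wait distort it? Renin works slowly at 23 °C, but peptide made before splitting subtracts out. Even two hours at the full infant rate would use only 12 ng/mL from a substrate reserve of roughly 1,000 ng/mL or more. Peptide lost beforehand also affects both halves equally, and PMSF with the usual EDTA protects it during generation.

Cold activation of prorenin could add real activity, but it generally needs many hours in chilled liquid plasma. Storage at −80 °C and thawing at 23 °C largely avoid that. Your iced half is chilled for only 90 minutes and generates almost nothing at that temperature. Neither effect plausibly creates a threefold gap between intermixed groups.

You could conclude that these healthy infants have about three times the plasma renin activity of the schoolchildren, consistent with the normal decline through childhood and supporting age-specific interpretation. This describes activity under your sampling conditions, which depends on both renin and its substrate, so it need not mean exactly threefold more renin.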